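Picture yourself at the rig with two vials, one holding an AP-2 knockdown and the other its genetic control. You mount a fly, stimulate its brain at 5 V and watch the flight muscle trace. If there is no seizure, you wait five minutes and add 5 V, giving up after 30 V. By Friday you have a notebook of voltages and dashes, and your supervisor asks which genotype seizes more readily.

A train too weak to cause a seizure can apparently protect a fly against the next one. Five minutes of rest need not erase that protection, and genotypes can differ in how much they acquire. So those dashes may belong to flies that had perfectly ordinary thresholds when you mounted them. Write "greater than 30" and you risk reporting resistance that your own procedure created.

How would you find out? Take new flies and let a coin toss decide their schedule. Half of each genotype climbs the whole ladder. The others begin comfortably above where responders usually seize, say at 20 V, and continue to 25 and 30. Stop at the first seizure, and check giant fiber responses so that failed preparations don't fool you.

Now count the fraction that seized, and compare genotypes by Fisher's exact test within each arm. A knockdown that resists both schedules probably is less susceptible. One that resists only the long climb points toward stimulation history. This idea rests on small samples, and its proposed mechanism, vesicle depletion, is untested, so check every genotype you use.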